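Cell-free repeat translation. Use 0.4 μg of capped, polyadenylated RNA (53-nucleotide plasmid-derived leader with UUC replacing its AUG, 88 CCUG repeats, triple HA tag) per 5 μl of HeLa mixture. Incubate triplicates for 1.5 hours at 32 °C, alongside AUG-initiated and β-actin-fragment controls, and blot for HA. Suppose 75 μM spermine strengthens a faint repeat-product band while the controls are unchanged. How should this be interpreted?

Let's start with what makes the band. The HA tag sits after the repeats, so we are seeing ribosomes that reached it in frame on an RNA whose leader AUG has been removed. CCUG repeats encode repeating leucine-proline-alanine-cysteine in every frame, and 88 copies give about 117 residues. With the tag, we expect roughly 15 kDa, although such a repetitive protein may migrate oddly.

Could we be looking at initiation in the plasmid leader? UUC differs from AUG at two positions, so it is a very poor start candidate. Another near-cognate triplet could serve, but it would need a workable context, the right frame and no intervening stop, and it would have to supply most of the extra product to make this a vector effect. Nothing given points to one in these 53 nucleotides, whereas the repeat itself offers a CUG every four bases, within structured RNA that can slow scanning. The blot doesn't map the start, so we would need in-frame stops just before the repeat to claim an exact site, but that is no reason to discard the stimulation.

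Could spermine just be improving the lysate, as polyamines can when magnesium is suboptimal? We would then expect the AUG and β-actin controls to rise too. They don't, so provided their bands are unsaturated, a general boost is a poor explanation. We also added finished RNA, which takes transcription out of the question.

We should therefore read this as spermine selectively enhancing repeat-associated non-AUG translation of the CCUG reporter in this extract. A plausible mechanism is that spermine binds and stabilises the folded repeat, favouring initiation at weak start codons, though the blot alone establishes neither that mechanism nor an effect in cells.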